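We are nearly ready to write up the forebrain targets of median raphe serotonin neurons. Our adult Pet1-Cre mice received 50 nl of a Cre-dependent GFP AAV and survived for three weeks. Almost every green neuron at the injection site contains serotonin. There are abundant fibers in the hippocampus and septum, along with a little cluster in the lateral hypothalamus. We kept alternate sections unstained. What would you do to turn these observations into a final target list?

Green axons arise from any infected neuron that makes GFP, and both lox-stop-lox and FLEX vectors sometimes do so without Cre. An injection like yours can therefore label non-serotonergic axons, perhaps a few percent and up to about a tenth. Converging strays could explain your cluster.

Incubate reserved sections from every target with chicken anti-GFP (1:1,000), goat anti-serotonin transporter (1:5,000) and rabbit anti-serotonin (1:5,000) for 48 hours at 4°C, in PBS containing 0.2% gelatin and 0.25% Triton. Add distinguishable donkey secondaries (1:200) for two hours at room temperature.

The deciding step is to follow individual GFP fibers through high-resolution confocal stacks. List a target only when its varicose GFP axons carry transporter or serotonin signal along their course. Report the others as unconfirmed, after checking that surrounding serotonin fibers stained at that depth.

Leak rates are poorly established, especially for FLEX, so give the colabeled fraction of GFP length for each target and mouse. Look for the cluster in injected Cre-negative littermates too.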